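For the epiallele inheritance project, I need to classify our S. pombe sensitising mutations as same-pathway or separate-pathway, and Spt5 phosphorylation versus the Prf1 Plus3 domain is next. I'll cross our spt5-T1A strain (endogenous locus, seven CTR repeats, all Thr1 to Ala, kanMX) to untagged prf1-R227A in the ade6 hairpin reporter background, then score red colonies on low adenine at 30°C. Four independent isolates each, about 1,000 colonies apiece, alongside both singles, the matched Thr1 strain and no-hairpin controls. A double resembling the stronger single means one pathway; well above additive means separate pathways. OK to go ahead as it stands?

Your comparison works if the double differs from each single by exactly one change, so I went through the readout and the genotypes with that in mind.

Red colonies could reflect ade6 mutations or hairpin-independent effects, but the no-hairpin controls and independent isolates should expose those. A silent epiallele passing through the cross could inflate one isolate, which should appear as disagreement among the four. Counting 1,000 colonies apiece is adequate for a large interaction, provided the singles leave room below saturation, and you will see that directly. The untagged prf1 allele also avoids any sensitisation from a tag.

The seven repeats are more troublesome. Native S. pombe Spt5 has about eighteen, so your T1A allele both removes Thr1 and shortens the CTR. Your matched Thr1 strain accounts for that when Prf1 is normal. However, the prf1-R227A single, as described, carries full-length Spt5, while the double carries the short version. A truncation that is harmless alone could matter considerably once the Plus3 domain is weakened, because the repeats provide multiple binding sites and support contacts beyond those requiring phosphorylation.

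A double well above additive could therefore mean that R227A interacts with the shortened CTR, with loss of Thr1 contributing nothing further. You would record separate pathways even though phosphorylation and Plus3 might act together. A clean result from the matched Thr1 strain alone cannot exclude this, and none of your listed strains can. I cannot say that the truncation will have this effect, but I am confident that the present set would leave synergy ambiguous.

The way to remove that ambiguity is to make the double at native length. Synthesise an eighteen-repeat T1A array, integrate it at spt5, and compare its R227A double with both singles and a Thr1 control of the same length. Hold the classification until you have those counts.

Could you save the construction by simply crossing R227A into the seven-repeat Thr1 strain? That is a useful control for truncation alone, but extra repeats might buffer the combined loss of Thr1 and Plus3 function without affecting any control. I couldn't work out from principles whether they do. Experimental results with this pair indicate that they can: the short double silences in most colonies, while the full-length double stays near the stronger single. The evidence is narrow and the mechanism unknown, but the risk is a reversed answer. If your native-length double resembles the stronger single, record a shared pathway, whatever the short array shows.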